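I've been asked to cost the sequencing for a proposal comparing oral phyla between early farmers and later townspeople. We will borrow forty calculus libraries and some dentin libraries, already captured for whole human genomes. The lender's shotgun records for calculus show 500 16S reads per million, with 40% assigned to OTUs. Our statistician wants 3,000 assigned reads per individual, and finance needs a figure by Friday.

The cost depends on how many reads end up assigned. The shotgun records imply 200 per million, or 15 million reads per library. That would probably leave us half short, because whole human genome capture can cut the assigned fraction of apparent 16S reads in two.

The usual quality figures wouldn't warn me. Calculus can stay under 1% human, keep its 16S proportion, and show longer human fragments while assignment falls. Nobody has established why.

First, I'll calculate yield as N × p × r, where N counts 16S reads after capture, p is the shotgun assignment rate, and r is the captured rate divided by the shotgun rate. With r = 0.5, I need N = 3,000 / (0.4 × 0.5) = 15,000.

Second, I'll convert that into an order. It means 30 million reads per calculus library, or 1.2 billion altogether, and that is the figure for finance. Dentin starts at r = 0.15–0.3, applied to its own shotgun rate, so I won't promise dentin profiles.

Third, I'll include a pilot. These factors come from little material and a single round of one RNA-bait protocol. I'll ask for several precapture aliquots, run both versions through the same pipeline, and tabulate 16S proportion and assignment rate separately to get our own r.

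Fourth, the full order must wait for a duplication check. Capture can multiply duplication dozens of times, and rereading the same molecules buys nothing. If assignment is down, I'll also examine the failed reads for human matches, low complexity, and chimeras.

Finally, we'll set rarefaction from the assigned counts and compare the pilot pairs at matching depth. Phylum proportions should be similar, so the proposal's question remains reasonable. Any aim involving genera, diversity, or gene functions will need its own validation before we combine captured and shotgun data.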